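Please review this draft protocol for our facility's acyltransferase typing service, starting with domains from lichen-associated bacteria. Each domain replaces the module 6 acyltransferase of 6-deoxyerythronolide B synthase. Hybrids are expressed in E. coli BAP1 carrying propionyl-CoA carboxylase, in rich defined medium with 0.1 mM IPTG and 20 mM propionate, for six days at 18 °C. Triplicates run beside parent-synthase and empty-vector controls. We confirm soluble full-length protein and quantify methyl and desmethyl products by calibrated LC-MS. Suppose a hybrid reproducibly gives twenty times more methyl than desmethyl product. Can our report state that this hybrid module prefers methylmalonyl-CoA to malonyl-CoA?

A twentyfold product ratio reflects both how the module chooses between substrates and how much of each it is offered. For competing extenders, the incorporation ratio is approximately the ratio of specificity constants multiplied by the ratio of concentrations, so your claim depends on separating those terms.

Several other explanations are already covered. Calibrated LC-MS deals with unequal ionization, the empty vector excludes host background, and soluble full-length protein argues against a grossly defective hybrid. Both products come from the same enzyme population, so expression level largely cancels. Condensation or reduction could favour one extender after loading, but those steps belong to the module, which is the subject of your claim.

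Substrate supply does not cancel. BAP1 converts propionate to propionyl-CoA, and you feed 20 mM propionate with a carboxylase specifically to build up methylmalonyl-CoA. Malonyl-CoA comes from native metabolism, where it is tightly regulated and drained by fatty acid synthesis. Propionate feeding may lower it further by tying up free CoA. The actual ratio in your cells is unmeasured and may drift over six days. If methylmalonyl-CoA were twenty times more abundant, a completely indiscriminate module would give exactly your result, and nothing in the protocol excludes an imbalance of that size.

The parent synthase cannot settle this, because its strongly methylmalonyl-specific domain should give the methyl product across a wide range of pool ratios. Triplicates would simply reproduce the same bias. For a typing service, this means promiscuous domains could repeatedly be labelled methylmalonyl-selective.

The risk of mistaking supply for preference is too large to make that statement from these cultures. Report that the hybrid accepts methylmalonyl-CoA and gives a 20:1 methyl-to-desmethyl ratio in propionate-fed BAP1 carrying the carboxylase. Reserve "prefers" for hybrids that retain the bias when the purified module is given its upstream substrate and equal concentrations of malonyl-CoA and (2S)-methylmalonyl-CoA in competition, with products measured at low conversion.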